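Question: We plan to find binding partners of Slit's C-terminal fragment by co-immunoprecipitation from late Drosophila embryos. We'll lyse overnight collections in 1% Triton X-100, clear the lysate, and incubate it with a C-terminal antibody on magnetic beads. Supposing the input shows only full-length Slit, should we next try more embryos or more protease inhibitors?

Best answer: Your input contains only what dissolves and stays above the pellet. Pieces of a secreted protein can differ in extractability, so recovering the parent doesn't guarantee recovering its products. If your bait stays with the extracellular matrix, scaling up mostly makes a bigger pellet, and you could dismiss real partners because the bait never reached the beads.

A missing Slit C-terminal band can't tell you how much fragment was made. Labs differ, for unknown reasons: it can be clear near 80 kDa without collagenase, or scarcely visible until collagenase reveals it near 40 kDa. Check both sizes in your input, and probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage.

If the bait is still missing, gently dissociate about 75 embryos in 500 µL of M3 medium, spin, and save the medium. Wash the cells, resuspend in 20 µL of PBS, and add 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, alongside a sample without enzyme. Spin, then blot medium, supernatants and lysed pellets. A band found only after digestion would fit matrix retention. Digestion might alter binding, so interpret negative pull-downs cautiously, and only once you can see the fragment in the input.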